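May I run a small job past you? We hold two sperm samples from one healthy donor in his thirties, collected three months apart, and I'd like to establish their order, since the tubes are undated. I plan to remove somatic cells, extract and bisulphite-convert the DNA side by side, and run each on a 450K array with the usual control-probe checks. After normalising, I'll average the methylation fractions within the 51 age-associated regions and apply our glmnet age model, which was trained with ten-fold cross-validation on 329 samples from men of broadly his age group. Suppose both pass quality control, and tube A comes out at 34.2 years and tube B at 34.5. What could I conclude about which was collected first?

Let's put the signal on the board first: three months is 0.25 years. The model was built on differences between men whose ages span years or decades. It relies on the age-related change being large compared with measurement noise and ordinary fluctuation, so we need to ask whether that holds for two ejaculates from one man.

Such models typically miss by roughly two years. Using one donor helps us, because his personal offset cancels, but the noise from each conversion and array remains. Averaging over 51 regions and processing side by side reduce it, while control probes only tell us that the chemistry worked. To order the tubes, we would need the error on their difference to be around 0.1 years. A rough, realistic figure is half a year to a year or more.

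We also have biological variation. Three months is longer than one round of sperm production, so these are different cohorts of cells, and their methylation need not advance smoothly. Replicate arrays would not average that away.

Now we can weigh the 0.3-year gap. With a standard deviation of one year on the difference, the chance that A came first is about 54%. With an optimistic half year, it is about 65%. The closeness of 0.3 to 0.25 is therefore little comfort.

We could conclude that both samples fit a man in his mid-thirties, but we could not establish which came first. I would save the arrays and look for collection records, freezer logs or dated semen analyses that can be matched to the tubes.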